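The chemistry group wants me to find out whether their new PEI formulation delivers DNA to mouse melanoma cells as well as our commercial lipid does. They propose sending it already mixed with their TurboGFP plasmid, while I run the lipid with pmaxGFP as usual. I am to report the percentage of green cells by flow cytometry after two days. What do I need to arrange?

I need one plasmid in both arms. In transiently transfected mouse melanoma cells such as B16, TurboGFP gives less brightness and fewer positives than the kit GFP, so their formulation could lose while delivering just as much DNA. Faint expressers simply fall below the gate.

Sharing a plasmid matches the reporter and backbone without any cloning. I will transfect both arms together, gate intact cells at 48 hours, and set the cutoff with a nonfluorescent plasmid. Today I will send the chemists half of my pmaxGFP stock and ask them to formulate that.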